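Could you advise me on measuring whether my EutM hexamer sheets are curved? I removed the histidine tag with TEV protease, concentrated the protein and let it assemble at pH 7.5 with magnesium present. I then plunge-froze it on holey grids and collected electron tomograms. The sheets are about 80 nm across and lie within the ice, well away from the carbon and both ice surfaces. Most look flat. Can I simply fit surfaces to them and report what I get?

Yes, go ahead. Tag removal is a concern on mica, where forcing untagged protein to adsorb with magnesium can flatten sheets that a flexible cationic tag would leave free to bend. Your sheets were frozen in suspension, touching no surface, so there was no adhesion to flatten them.

Trace each sheet's midplane, fit both a plane and a curved surface, and check whether any departure from the plane exceeds your tracing error. Allow for poorer resolution along the beam. If a plane suffices, report the sheets as flat within that precision.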